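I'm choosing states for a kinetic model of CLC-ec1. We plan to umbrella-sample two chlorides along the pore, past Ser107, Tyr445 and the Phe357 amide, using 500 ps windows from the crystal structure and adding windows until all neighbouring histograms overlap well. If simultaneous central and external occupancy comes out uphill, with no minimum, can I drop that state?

Gaps between windows would be the usual objection, but your overlap criterion covers those. What concerns me is that part of the site is backbone, attached to a side chain you don't control. When a slow motion reshapes a site, short windows reflect whichever conformations they happen to visit, however well they overlap.

Here that motion is χ1 of Phe357. In simulation, though the evidence comes from one force field, the rotamer near −160° supports double occupancy and the one near −70° doesn't. An unequilibrated mixture can put the state several kcal/mol uphill, so you might delete a real intermediate.

You couldn't drop it on that result. The ring never touches chloride, yet leaving it free can erase a minimum through its amide. Compute two maps, with χ1 restrained near −160° throughout one and −70° throughout the other, and run WHAM separately. Then calculate the χ1 profile with the sites empty, singly occupied and doubly occupied. If a rotamer stabilizes the pair of ions, and the pair favours that rotamer in return, keep the state.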